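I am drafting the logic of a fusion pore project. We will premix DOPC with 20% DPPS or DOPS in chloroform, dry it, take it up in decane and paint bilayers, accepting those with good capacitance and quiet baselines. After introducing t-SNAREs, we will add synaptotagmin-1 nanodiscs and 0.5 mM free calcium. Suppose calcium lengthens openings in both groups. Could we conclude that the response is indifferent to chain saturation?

You could not, because that inference treats what goes into the vial as what ends up in the sample. If an ingredient fails to dissolve at an intermediate step, the soluble remainder can assemble without it and pass every routine quality test.

DPPS is such an ingredient in decane, and an earlier spell in chloroform cannot be trusted to help. Capacitance and baseline would show only that you had a bilayer. Its DPPS content would probably be low, by an amount nobody has measured, so you might dismiss saturation without having tested it. The distinction matters here: calcium prolongs synaptotagmin-1 openings over a hundredfold with DOPS, but has no detectable effect with DPPS. That also rules out DOPS as a stand-in.

Build both membranes from 30 mM suspensions in pure water. Add 1 µL of t-SNARE liposomes to 5 µL of suspension and dry it across the aperture for 60 minutes in a vacuum desiccator. Rehydrate with trans buffer, force a little through the blocked hole, fill the cis chamber, and reseal by brushing with decane alone. Exchange the cis buffer before adding nanodiscs. Should synaptotagmin-1 then fall silent to calcium in DPPS, run synaptotagmin-7, which should still give roughly tenfold longer openings.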